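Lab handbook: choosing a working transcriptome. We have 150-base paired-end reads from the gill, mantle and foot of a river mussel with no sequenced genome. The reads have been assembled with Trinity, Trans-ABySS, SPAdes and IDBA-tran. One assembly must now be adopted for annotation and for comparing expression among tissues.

1. Remove contigs under 200 bases from every candidate, so that cutoffs do not distort comparisons.
2. Run both RSEM-EVAL and TransRate with identical reads. This matters most, because either alone largely predetermines the winner. RSEM-EVAL rewards completeness and, despite its size penalty, tolerates duplication and misassembly. TransRate rewards correct, lean assemblies but tolerates fragmentation.
3. Compare the rankings. They can be nearly opposite, but labs report mixed results, so check ours.
4. Record BUSCO's single-copy, duplicated, fragmented and missing fractions. Count known proteins almost entirely covered by one contig, since pooled coverage hides breaks.
5. Compare duplicated BUSCOs and TransRate's uncovered bases between candidates, since real isoforms and paralogs also raise duplication.
6. If the scores conflict, discard fragmented or incomplete candidates, then take the least redundant of those similarly complete.
7. If only redundant candidates survive, cluster and reevaluate them. Useful cleanup can worsen RSEM-EVAL.
8. Inspect contigs matching unrelated proteins, because lean assemblies can contain chimeras.
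9. Report both scores and the trade-off, so others can judge the choice.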